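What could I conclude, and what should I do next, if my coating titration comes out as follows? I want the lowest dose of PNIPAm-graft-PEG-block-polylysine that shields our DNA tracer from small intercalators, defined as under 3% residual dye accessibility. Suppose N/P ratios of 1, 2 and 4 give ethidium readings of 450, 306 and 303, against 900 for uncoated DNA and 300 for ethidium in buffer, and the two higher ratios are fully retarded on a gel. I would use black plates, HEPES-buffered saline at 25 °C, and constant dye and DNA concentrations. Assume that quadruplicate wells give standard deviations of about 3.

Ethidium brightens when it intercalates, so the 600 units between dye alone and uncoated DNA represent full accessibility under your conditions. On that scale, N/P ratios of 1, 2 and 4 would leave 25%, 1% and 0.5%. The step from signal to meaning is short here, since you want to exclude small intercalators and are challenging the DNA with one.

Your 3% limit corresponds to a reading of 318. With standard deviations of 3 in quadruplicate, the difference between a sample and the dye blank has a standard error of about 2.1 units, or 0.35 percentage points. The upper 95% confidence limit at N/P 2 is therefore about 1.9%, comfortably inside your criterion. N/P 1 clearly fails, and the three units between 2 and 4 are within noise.

That interval covers only random error, however. Would dye with polymer, but no DNA, also read 300? The calculation assumes so, and none of your wells tests it. A background only 12 units lower would put N/P 2 at your limit, and one 15 units lower would do the same for N/P 4. The gel cannot help, because retarded DNA may still admit dye.

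Whether the polymer shifts the background is not something I can settle from its structure. As a matter of observation, PNIPAm, PEG and polylysine copolymers can dim ethidium on their own, by enough to turn an apparent 1% into a clear failure. The evidence is preliminary and the cause unknown, so you need the value for your own conditions.

You could conclude that complexes form from N/P 2, but not yet that any dose meets your definition. Rerun the titration alongside four DNA-free wells of polymer plus ethidium for each dose, treated identically. Take each coated reading minus its own blank, divide by the window between uncoated DNA and dye alone, and choose a dose only if that figure is convincingly under 3%.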